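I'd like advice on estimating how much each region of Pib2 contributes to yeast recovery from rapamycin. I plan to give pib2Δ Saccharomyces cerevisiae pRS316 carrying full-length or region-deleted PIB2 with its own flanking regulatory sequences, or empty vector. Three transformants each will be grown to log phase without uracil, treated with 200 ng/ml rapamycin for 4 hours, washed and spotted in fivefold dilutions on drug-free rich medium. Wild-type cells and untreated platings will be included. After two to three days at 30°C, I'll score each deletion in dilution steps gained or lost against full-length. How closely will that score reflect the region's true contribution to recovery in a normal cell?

The main difference from a normal cell is gene dosage. pRS316 is centromeric, typically at roughly one to three copies, and you are keeping the native regulatory sequences. A twofold excess could partly mask a mild defect, but it is unlikely to rescue loss of an essential region or reverse an effect. Your full-length reference shares that dosage, and comparing it with wild type shows whether the excess matters.

Plasmid loss on rich medium is smaller still. At a few percent per division, perhaps 10 to 20% of plated cells will lack the plasmid. That costs only about a tenth of a fivefold step, similarly across constructs, whereas losing a whole step would take 80%. Later loss matters little, because by then the colony has recovered.

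The readout sets the real limit. One step is about 2.3 doublings, or roughly 3.5 to 5 hours of growth, so a step can reflect either fewer recovering cells or a longer lag. Rapamycin stays bound inside cells after washing, and recovery takes many hours, so substantial defects should register while differences of about twofold may not. A cell needs roughly 30 hours of normal growth to form a visible colony, which means fast recoverers can level off by day three. Photograph on both days, particularly to catch deletions that improve recovery. At the other end, variants matching empty vector cannot be ranked against each other.

I would expect the score to be a fair semiquantitative guide, giving the direction and broad ranking of effects to about one dilution step. If full-length matches wild type and the untreated platings are even, you can read shifts of two or more steps with confidence, and consistent single steps as modest effects. Report them as steps rather than percentage contributions, and check protein levels before attributing a null-like result to a specific function of that region.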